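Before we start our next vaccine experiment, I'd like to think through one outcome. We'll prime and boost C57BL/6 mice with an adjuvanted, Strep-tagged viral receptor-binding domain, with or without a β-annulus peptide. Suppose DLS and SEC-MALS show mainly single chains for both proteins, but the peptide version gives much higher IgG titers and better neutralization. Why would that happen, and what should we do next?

That outcome does occur. For one viral receptor-binding domain, the β-annulus fusion looks largely monomeric while being substantially more immunogenic in mice. It also comes off immobilized receptor slightly more slowly and lingers longer in lymph nodes, so it differs in ways that sizing doesn't register.

The cause has not been determined. The chains may associate weakly and reversibly, perhaps more readily in tissue. A small amount of stable aggregate could explain the same observations. The peptide might also interact with antigen-presenting cells, which has not been tested. Your titers won't distinguish these explanations.

Keep the fusion, and don't polish it down to its monomer peak, because that could remove the active material. Check that the two arms, with about six mice each, match in domain boundaries, tags, purification, endotoxin, dose and adjuvant. Then make a second affinity-purified batch and compare titers and neutralization after each injection. If the advantage repeats, advance the fusion with no minimum size, and redo the comparison whenever you alter the purification.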